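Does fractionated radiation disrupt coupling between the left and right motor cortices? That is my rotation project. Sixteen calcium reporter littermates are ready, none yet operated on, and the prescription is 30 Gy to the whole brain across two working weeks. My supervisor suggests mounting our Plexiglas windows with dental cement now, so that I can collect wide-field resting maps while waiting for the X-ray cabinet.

I need to hold off on the windows until all ten fractions are delivered. An implant that sits through treatment may lose clarity, and noisier traces correlate less even when coupling is intact. Early maps and sham implants would both miss damage that comes only with the dose.

So I'll forgo those maps and randomly assign eight littermates to 3 Gy each weekday and eight to anesthesia alone. Counting from the last session, I'll aim for surgery on everyone at days 7–14, a provisional gap that depends on healthy scalps and weights. Healing and a week of getting used to head fixation come next. Both groups then go under the camera around days 28, 56, and 84.

Each time, I'll track raw brightness, reflectance, and vessel edges with the settings locked. After hemoglobin correction, I'll compare the groups' correlations and spectra, treating flat losses across frequencies as suspect.

I should tell my supervisor that the window problem is only loosely established. Following irradiated and sham implants in living mice for twelve weeks would test it.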